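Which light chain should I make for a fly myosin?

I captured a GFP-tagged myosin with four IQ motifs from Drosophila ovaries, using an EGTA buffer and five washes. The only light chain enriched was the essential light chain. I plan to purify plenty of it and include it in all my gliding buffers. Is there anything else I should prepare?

Prepare calmodulin too. Five washes favor whichever chain lets go most slowly, and calmodulin can disappear even if it fills most sites on the working motor in EGTA. Compare pulldowns in 1 mM calcium and 1 mM EGTA against bait lacking the motifs. Whatever they show, titrate calmodulin (0–10 µM) and essential chain into calcium-free gliding assays, individually and combined, because myosins differ. Your planned excess could slow the motor, probably through competition. If calmodulin raises speed and essential chain lowers it again, coexpress both but supplement only with saturating calmodulin.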